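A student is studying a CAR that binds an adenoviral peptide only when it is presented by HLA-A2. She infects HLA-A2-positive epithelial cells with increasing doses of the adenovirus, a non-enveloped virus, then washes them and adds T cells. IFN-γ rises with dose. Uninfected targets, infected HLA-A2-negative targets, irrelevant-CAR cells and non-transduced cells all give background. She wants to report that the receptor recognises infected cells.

Question 1. When can free virus make a rising cytokine curve misleading?

This happens when the CAR's antigen is exposed on virus particles, as an envelope glycoprotein is. Higher infection doses then supply more virions that may trigger the receptor directly. Such cases call for testing virions without targets and obtaining separate evidence of cell recognition.

Question 2. Could particles engage this student's CAR in that way?

They could not. Her receptor needs a peptide held in HLA-A2, a complex assembled by cells and displayed in their membranes. Adenovirus has no envelope and carries no HLA on its capsid. Even if the peptide comes from a capsid protein, the particle does not display what the CAR binds.

Question 3. How should she analyse and report the experiment?

She should plot IFN-γ against dose with her controls, confirm the pattern across donors and report HLA-A2-dependent recognition of infected targets. Virion-only wells are unnecessary. She would need a lysis assay only if she also wanted to claim killing.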